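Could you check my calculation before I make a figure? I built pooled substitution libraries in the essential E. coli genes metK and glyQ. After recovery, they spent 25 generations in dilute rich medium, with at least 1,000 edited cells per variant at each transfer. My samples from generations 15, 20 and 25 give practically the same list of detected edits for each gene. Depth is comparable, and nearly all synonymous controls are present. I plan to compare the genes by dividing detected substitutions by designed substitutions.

Your calculation is appropriate, and you can use the data you have. Presence overstates tolerance when libraries are sampled soon after editing, while defective variants are still disappearing at rates that differ between genes. Your detected sets are stable from generation 15 to 25 in both libraries, so further passaging would add little.

Use the generation 15 sample for both genes. Count reads that carry the intended substitution together with its accompanying silent edits, and call a substitution present at about ten reads or more. Divide the number present by the number designed for that gene.

Plot those two fractions and give synonymous coverage beside each, so that readers can see that editing was similarly complete. If you have independently built libraries, show their values separately to indicate how much weight a small difference deserves. Make the usual check that substitutions at catalytic residues are depleted.

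In the legend, state the strain, medium, generation and read threshold, and explain that tolerated means persisting under those conditions. Then go ahead with the figure.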